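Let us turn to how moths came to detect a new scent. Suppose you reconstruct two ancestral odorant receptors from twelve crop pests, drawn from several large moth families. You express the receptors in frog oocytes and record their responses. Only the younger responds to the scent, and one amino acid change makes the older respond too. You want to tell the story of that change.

Twelve pests represent thousands of species here, and that should catch your eye. If those pests evolved the residue separately, your software may infer one ancient gain. The oocytes will respond regardless, and even the ancestral sensitivities may be right.

So fill in each family, especially its early-diverging moths, add close outgroups, and rebuild the tree and receptors. Does the residue still arise on your branch as sampling grows? Does it still work in the rebuilt older receptor? You need both answers to be yes before "can cause" becomes "probably did cause."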